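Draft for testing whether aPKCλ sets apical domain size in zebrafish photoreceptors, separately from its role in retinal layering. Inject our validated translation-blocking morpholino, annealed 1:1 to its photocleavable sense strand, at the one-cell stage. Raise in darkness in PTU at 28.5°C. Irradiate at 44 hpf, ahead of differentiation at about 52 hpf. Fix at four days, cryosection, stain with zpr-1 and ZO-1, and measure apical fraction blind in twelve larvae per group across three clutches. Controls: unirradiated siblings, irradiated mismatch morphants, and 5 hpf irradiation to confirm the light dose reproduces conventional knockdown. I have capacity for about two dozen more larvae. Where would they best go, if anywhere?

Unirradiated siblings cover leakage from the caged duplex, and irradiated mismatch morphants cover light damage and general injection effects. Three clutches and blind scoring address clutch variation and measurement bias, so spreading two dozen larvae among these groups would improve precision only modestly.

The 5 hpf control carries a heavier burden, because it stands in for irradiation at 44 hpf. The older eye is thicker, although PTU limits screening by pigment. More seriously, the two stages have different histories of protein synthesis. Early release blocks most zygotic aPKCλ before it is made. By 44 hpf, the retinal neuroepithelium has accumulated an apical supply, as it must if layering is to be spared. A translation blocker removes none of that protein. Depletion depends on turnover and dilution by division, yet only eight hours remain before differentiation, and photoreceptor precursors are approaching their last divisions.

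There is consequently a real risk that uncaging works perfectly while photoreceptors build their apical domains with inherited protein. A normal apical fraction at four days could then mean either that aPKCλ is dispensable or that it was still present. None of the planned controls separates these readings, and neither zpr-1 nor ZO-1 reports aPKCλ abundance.

How much earlier could release come without disturbing the layers? That depends on the protein's lifetime and on how much each process needs, neither of which can be calculated from the draft. The empirical guidance is that polarity proteins in these cells can need nearly a day of lead. Uncaging even ten hours before differentiation can give little or no phenotype, whereas uncaging at about 30 hpf can shrink the apical domain while largely sparing layering. The evidence for those timings is thin, and slow protein decay is only a possible cause, so a short time series is needed to locate the window here.

Put the two dozen larvae into earlier uncaging, twelve at 30 hpf and twelve at 36 hpf, drawn across the three clutches. Fix them at four days and score them blind alongside the 44 hpf group, basing the conclusion on the latest time that gives a clear effect. On the same sections, confirm that layering is intact and count photoreceptors, since disorganisation or failed differentiation could be mistaken for a specific change in apical size.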